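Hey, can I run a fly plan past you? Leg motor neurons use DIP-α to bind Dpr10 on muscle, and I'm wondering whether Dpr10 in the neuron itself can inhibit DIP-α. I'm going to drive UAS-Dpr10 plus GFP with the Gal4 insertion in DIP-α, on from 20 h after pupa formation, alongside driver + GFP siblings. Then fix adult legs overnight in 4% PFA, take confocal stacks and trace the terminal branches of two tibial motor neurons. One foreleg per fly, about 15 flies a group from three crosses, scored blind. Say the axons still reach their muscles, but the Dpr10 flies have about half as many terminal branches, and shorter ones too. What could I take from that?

Timing and amount both suit the experiment. Expression from 20 hours after pupa formation leaves roughly 80 hours before eclosion, while protein takes only hours to accumulate and reach terminals a millimetre or so away. Dpr10 should therefore be present as branches form and stabilize. As a rough estimate, 100 molecules per square micrometre within a 20 nm layer correspond to about 8 µM, comparable to or above the micromolar affinities of DIP–Dpr pairs. Competition with muscle Dpr10 is thus plausible if the geometry permits binding. Any DIP-α lost through the Gal4 insertion is shared by the siblings.

One concern is that an excess of any surface protein might impair branching. To explain this result, the burden would have to remove half the branches while sparing axon growth and targeting. Fly motor neurons generally tolerate strong Gal4-driven expression of membrane proteins such as CD8-GFP, and a defect confined to terminal arbors is what reduced DIP-α function predicts. Generic overload is therefore the less likely explanation, although this comparison does not exclude it.

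A second UAS transgene could also compete for Gal4 and dim the GFP, hiding fine branches. However, it adds only a handful of binding sites against probably hundreds to thousands of Gal4 molecules, and GFP accumulates over days. Even a twofold dimming would be unlikely to erase half of a well-labelled arbor, and axon brightness in the same stacks would reveal it.

The result would show that extra Dpr10 in DIP-α-expressing neurons is sufficient to reduce terminal branch number and length without preventing arrival at the muscle. That supports the idea that neuronal Dpr10 antagonizes DIP-α, as cis inhibition predicts. It would not by itself demonstrate binding on the same membrane or a role for endogenous neuronal Dpr10. A Dpr10 variant unable to bind DIP-α, expressed at a similar level, would be the most direct next test of the mechanism.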